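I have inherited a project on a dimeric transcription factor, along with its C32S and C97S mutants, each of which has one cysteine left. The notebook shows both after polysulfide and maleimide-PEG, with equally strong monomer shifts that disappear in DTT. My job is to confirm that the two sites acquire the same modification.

Matching shifts cannot tell me that. One mutant might carry a free persulfide while the other is wholly crosslinked through a sulfur bridge that opens during labeling. Both would finish as monomers with removable PEG.

I will remake the reactions and withhold the label from part of each, then run those portions next to the PEG and PEG-plus-DTT portions, unboiled and in non-reducing buffer. For each mutant, dimer / (dimer + monomer) in the label-free lane estimates the crosslinking. Until then, I have evidence only that both took up sulfur.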